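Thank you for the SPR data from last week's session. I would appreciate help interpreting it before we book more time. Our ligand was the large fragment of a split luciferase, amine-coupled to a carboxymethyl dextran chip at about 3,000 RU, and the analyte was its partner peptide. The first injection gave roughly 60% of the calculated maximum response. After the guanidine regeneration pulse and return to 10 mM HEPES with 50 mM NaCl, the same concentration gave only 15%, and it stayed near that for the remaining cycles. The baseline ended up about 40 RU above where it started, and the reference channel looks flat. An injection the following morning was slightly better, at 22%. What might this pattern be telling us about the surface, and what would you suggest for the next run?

The likeliest explanation is that guanidine unfolded the large fragment and most of it failed to refold. The slightly higher baseline argues against ligand loss, and the overnight improvement fits slow refolding. At this density and low salt, unfolded molecules can readily stick to each other or the dextran. The dextran is negative, so it might also block the empty peptide site if positive residues surround it, whatever the fragment's net charge.

The main alternative is peptide that remains bound and leaves overnight. Because the peptide is small, 40 RU could represent considerable occupancy, so compare it with the response you lost. A close match suggests incomplete stripping, although guanidine can itself shift the baseline. To distinguish them, pulse a fresh surface with guanidine before it sees any peptide. A low first response then confirms damage.

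For the next run, I would immobilize about 500 to 1,000 RU and use HEPES with 150 mM NaCl and 0.05% Tween 20. Skip regeneration and run single-cycle kinetics, with five rising concentrations spanning the expected KD, a long final dissociation and matching buffer blanks. If your peptide is a weak binder, buffer alone should clear it.

If regeneration is needed, scout 30 second pulses of 1 M NaCl, then glycine at pH 2.5, checking the response after each. If acid or guanidine leaves it low, try about 1 M NaCl in both the strip and a refolding wash straight afterward, to screen attraction to the dextran. This may not help your fragment, so compare responses with and without that salt. Failing that, capture fresh tagged fragment each cycle. Before booking, you could try soaking the old chip in the higher-salt buffer, but I would use a fresh surface for measurements.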